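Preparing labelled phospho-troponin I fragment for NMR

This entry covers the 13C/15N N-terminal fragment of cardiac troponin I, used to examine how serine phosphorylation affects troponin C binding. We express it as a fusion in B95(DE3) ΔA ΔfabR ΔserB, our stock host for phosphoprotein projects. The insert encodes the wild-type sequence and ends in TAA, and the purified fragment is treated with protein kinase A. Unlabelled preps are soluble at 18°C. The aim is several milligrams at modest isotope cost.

The usual approach is to move dense biomass into labelled minimal medium and express cool, and its flaw appears when an RF1-deficient host must insert phosphoserine at an amber codon. Near-cognate tRNAs can then leave most of the product without phosphate, which calls for warm, low-density culture in complete labelled medium. Our host does lack RF1, but this gene has no amber codon, and a kinase adds the phosphate afterwards. Use the economical procedure.

1. Start an overnight culture from fresh transformants in glucose-containing medium with antibiotic. Glucose limits expression before induction.

2. Dilute 1:100 into rich medium and grow at 37°C to an OD600 of about 0.7. This builds biomass without consuming isotope.

3. Pellet gently and wash in minimal salts, since leftover broth would dilute the label.

4. Resuspend in one quarter of the original volume of minimal medium containing 1 g/L 15N ammonium chloride and 4 g/L 13C glucose. Add a doubly labelled source of serine, because the serB deletion blocks its synthesis. The reduced volume provides the main saving.

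5. Shake in a baffled flask for about an hour, so that the cells recover and use up unlabelled metabolites.

6. Cool to 18°C, add 1 mM IPTG and express overnight. This temperature keeps the fusion soluble, and there is no amber decoding to protect by warming it.

7. Purify the fragment and incubate it with protein kinase A, ATP and magnesium. Take timed samples, because the adjacent target serines need not react equally fast.

8. Run those samples on a Phos-tag gel beside untreated fragment. Divide each band's intensity by the lane total to follow conversion. If it is incomplete, extend the reaction or add kinase.

9. Remove the kinase and nucleotide, then measure the intact mass against untreated labelled fragment. Each phosphate adds 80 Da, which confirms the state being sent for NMR.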